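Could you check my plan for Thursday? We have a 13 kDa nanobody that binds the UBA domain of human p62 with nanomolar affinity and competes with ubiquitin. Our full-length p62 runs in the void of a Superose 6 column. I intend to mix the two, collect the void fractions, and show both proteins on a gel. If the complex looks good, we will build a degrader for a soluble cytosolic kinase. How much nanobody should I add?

Titrate up to an excess over p62 subunits, with free nanobody well above the dissociation constant. More importantly, collect everything from the void through the free-nanobody peak. Although p62 polymerizes through PB1, a UBA nanobody can break up its oligomers. That loss far outweighs an added 13 kDa, so plan for your complex to elute much later, outside the fractions you meant to keep.

Run p62 alone, nanobody alone, and the assembly-defective K7A/D69A mutant. Load your gels first with fractions at and slightly before the mutant's position. If p62 leaves the void and reappears there at full length, that points to disassembly rather than precipitation or proteolysis, though it does not prove you have monomers. Confirm by counting large particles in negative stain.

The evidence for disruption comes from one nanobody, so yours may behave differently. Settle this before cloning the degrader. Autophagic capture needs clustered LC3-interacting motifs, and a soluble kinase is unlikely to cluster dispersed p62. If your nanobody disrupts assembly, seek one that preserves it.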